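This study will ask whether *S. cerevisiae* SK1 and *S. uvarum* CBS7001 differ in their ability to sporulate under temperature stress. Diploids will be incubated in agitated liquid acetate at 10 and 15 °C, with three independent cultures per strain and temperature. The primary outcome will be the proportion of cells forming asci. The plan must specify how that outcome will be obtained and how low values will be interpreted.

The usual approach treats the ascus count in liquid acetate as a measure of a strain's ability to sporulate. Its flaw appears near the upper temperature limit, where liquid cultures can nearly fail although cells pregrown in YPD and left on acetate plates for ten days sporulate well. That would matter for SK1 at 37 °C or CBS7001 at 30 °C. This study uses only 10 and 15 °C. For both strains, liquid equals plates at 15 °C and outperforms them at 10 °C, so it suits the question.

1. All cultures will receive the laboratory's standard acetate pregrowth and wash, and will enter sporulation medium at the same density and volume.
2. Agitation will be matched between incubators. The scoring day will be fixed beforehand, allowing for slow sporulation in the cold, and will be the same for all cultures.
3. Samples will be dispersed identically and coded so that the scorer does not know their condition.
4. At least 200 cells will be counted twice per culture. Efficiency will equal asci divided by the total of asci and unsporulated cells.
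5. Asci with any number of spores will enter that calculation. Four-spored asci will also be reported separately, because one-spored and two-spored asci can be common.
6. The duplicate counts will be averaged to give one value per culture. The culture will be the unit of replication, and all three values will be shown with their mean.
7. The difference between strains will be estimated at each temperature, with a confidence interval based on variation among cultures.

A low value will be reported as poor sporulation at that temperature within the allotted time. No plate arm is needed, and the study will proceed in liquid acetate throughout.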